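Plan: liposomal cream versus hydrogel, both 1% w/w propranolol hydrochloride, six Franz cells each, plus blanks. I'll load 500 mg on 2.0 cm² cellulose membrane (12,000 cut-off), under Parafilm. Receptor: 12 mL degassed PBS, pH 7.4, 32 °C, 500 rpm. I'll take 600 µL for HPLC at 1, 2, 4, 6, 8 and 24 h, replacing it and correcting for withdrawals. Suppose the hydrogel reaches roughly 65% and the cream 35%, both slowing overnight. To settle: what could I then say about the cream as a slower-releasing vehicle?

The cellulose membrane holds back liposomes and the bulk vehicle while passing dissolved propranolol, which at about 260 Da is far below the cut-off. Drug reaching the receptor must therefore leave any lipid phase and diffuse through the formulation. Both arms share the membrane, dose, area and stirring, so a difference between them reflects the vehicles.

Could the overnight slowing mean the receptor is filling up? Each cell holds 5 mg, so 65% release gives roughly 0.27 mg/mL, well below solubility in PBS. Sink conditions are adequate, and slowing is expected as the layer beside the membrane empties and the diffusion path lengthens.

With ordinary scatter among six cells, I can say that the cream releases propranolol more slowly than the hydrogel in vitro, delivering about 1.75 mg against 3.25 mg in 24 h, or a little over half as much. To express this as a rate, I'll plot cumulative amount per cm² against the square root of time and compare slopes over the early linear portion.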